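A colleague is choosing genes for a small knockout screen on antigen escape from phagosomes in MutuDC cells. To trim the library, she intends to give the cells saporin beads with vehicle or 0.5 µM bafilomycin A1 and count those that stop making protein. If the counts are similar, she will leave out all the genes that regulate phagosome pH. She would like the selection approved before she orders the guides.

These counts arise when saporin leaves a bead, enters the cytosol and halts translation. They can respond weakly to changes in delivery, so even halving the cargo may shift them by just a few percentage points. More importantly, MutuDC phagosomes still acidify slightly at her bafilomycin dose. Saporin escapes under that treatment, yet ammonium chloride abolishes measured escape. She could therefore discard relevant genes, although it is unproven that the mild drop triggers anything, and the base may interfere in another way.

This result is not consistent across labs, so she should test both drugs on her own stock. Have her track pHrodo beads, which brighten in acid, in cells containing one bead, using ionophore-clamped standards to confirm that she can distinguish neutrality from pH 6.5. A reasonable first ammonium chloride dose is the lowest that prevents brightening, provided cargo release and the translation reporter still work.

Approve the cut only if escape holds up at verified neutral pH and a cargo titration shows adequate sensitivity. Otherwise, order the library with the pH regulators included.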